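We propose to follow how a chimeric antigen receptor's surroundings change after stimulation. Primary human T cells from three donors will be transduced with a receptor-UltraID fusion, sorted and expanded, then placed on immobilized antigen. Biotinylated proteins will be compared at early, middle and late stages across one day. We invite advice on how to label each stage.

Review: This design invites borrowing a quick exposure from a system that responds easily. Where the threshold is higher, such an exposure yields background even though everything is functional. Neuroscientists see this when a vector dilution that triggers fluorescence in hippocampal neurons leaves infected Purkinje cells dark, probably because they are harder to switch on.

The likely import here is the cell-line pulse of 50 µM biotin for 10 minutes. It can produce no detectable labeling in expanded T cells, so the receptor would seem to recruit nothing at any stage.

Please specify 500 µM biotin, added to separate cultures for successive windows of about 2 hours. First establish labeling with 500 µM for 16 hours, although that incubation would blur your stages together. The minimum time is unknown, so avoid promising finer resolution. Retain normal biotin-containing medium, since deprivation reportedly provokes stress and inflammatory responses. Include no-added-biotin and inert-fusion controls at matched activation states, and measure total lysates for each window so that changing abundance is not mistaken for recruitment.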